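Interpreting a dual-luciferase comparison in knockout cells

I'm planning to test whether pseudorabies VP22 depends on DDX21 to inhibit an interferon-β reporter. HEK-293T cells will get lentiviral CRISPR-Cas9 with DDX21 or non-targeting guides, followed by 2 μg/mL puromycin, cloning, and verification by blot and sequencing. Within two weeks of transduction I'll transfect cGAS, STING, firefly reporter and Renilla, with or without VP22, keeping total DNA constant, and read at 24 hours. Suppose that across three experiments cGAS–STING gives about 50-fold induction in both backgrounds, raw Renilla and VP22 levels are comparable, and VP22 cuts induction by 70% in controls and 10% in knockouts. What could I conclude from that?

The informative comparison is the effect of VP22 within each background. In controls, induction falls from about 50-fold to 15-fold, whereas in knockouts it falls only to about 45-fold.

One concern is cell health. DDX21 supports ribosome biogenesis, so its loss could slow growth, and off-target cutting could add to that. To explain this result, however, poor health would have to remove most of the inhibition while sparing induction, Renilla output and VP22 expression. General sickness should disturb at least some of those readings. Their similarity argues against a weak pathway or inadequate VP22, and makes this explanation unlikely over a 24-hour assay.

A second concern is that an individual clone might respond unusually for reasons unrelated to DDX21. That would require a fairly selective change that preserves signalling while removing sensitivity to VP22. It is less likely than an effect of the verified knockout, and agreement between clones from different guides, or rescue with guide-resistant DDX21, would settle it. Two weeks is tight for selection, cloning and verification, especially if the knockouts grow slowly, so the schedule may slip. Any residual DDX21 would tend to preserve inhibition, however, and so would not create the observed difference.

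The supposed result would support the conclusion that VP22 depends largely on DDX21 to inhibit cGAS–STING-driven interferon-β promoter activity in HEK-293T cells, while DDX21 is dispensable for induction itself under these conditions. The remaining 10% could be noise or a small DDX21-independent effect. Whether the proteins bind directly, and whether the same dependence holds during infection of pig cells, are separate questions.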